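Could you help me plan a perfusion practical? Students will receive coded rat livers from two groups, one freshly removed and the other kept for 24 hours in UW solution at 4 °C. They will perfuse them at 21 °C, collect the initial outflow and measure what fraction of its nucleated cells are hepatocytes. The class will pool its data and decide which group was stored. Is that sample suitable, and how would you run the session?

Have every bench collect the same fraction, the first 100 ml from the moment flow starts, so that the class can pool comparable numbers. Your sample is suitable, because its hepatocyte share clearly separates fresh livers from those stored for 24 hours.

The first effluent misleads when severe injury enters the comparison. After 72 hours of storage, its hepatocyte share falls well below the 24-hour value, and a three-hour recirculation is used to get the order right. Your storage stops at 24 hours, so that extra work would not change the students' answer.

Give all benches identical pressure and flow settings. Have them mix the collected fluid, stain a measured portion, and count whole, nucleated ASGR1-positive cells lacking leukocyte and endothelial markers. They should divide this by the total nucleated count and also record the absolute number.

Plot every liver, since the stored ones will vary a good deal, and compare the groups before revealing the codes. Go ahead with the initial outflow, and have the class identify the group with the higher share as the stored one.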